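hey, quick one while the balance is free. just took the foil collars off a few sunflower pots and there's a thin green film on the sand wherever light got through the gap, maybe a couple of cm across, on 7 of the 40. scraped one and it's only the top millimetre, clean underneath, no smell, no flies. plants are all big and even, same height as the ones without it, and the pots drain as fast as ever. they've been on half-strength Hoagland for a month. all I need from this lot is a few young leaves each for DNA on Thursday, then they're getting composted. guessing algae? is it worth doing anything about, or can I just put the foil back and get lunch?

Yes, that's almost certainly algae, and you can put the foil back and get lunch. Light on damp sand fed with Hoagland commonly produces a film like that. With even growth and normal drainage, it's doing no harm, and it won't matter for DNA from young leaves. There's no need to scrape or treat it, just overlap the foil to close the gaps.

On Thursday, pick clean leaves from the top and keep them and your gloves off the sand.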